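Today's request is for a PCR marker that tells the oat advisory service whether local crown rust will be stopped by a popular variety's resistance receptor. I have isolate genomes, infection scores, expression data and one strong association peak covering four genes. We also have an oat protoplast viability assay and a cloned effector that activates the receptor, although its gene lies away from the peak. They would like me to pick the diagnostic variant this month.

Normally I'd pair each candidate with the receptor and build the marker around whichever kills, but that screen cannot detect a suppressor. The peak could encode one while the recognised effector is conserved. Falling back on an effector marker would then tell growers they were protected against isolates that can infect.

So primers must wait. I'll first see whether infecting isolates express an intact effector. Then I'll test candidate alleles from both isolate groups with the receptor and, on that same plate, with receptor plus a fixed dose of effector. Neutral DNA will balance the mixtures, and receptor-free controls will flag unrelated reporter changes.

Within each preparation, rescue is (S − D)/(B − D), where S is the three-component signal, D is receptor plus effector, and B is receptor only.

If only the infecting allele rescues, and neither disturbs baseline, my marker should distinguish those alleles. If only the blocked allele causes receptor-dependent death, I'll target that difference instead. Either marker must predict our infection scores, and unfamiliar variants get reported as untested.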